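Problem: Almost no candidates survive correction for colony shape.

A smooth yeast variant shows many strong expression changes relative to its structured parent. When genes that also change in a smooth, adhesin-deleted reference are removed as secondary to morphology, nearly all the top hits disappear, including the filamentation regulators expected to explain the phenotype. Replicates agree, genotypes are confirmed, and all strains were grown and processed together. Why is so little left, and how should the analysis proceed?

Most likely the filter is removing the biology you want. It assumes that anything changing in the adhesin deletion is only a consequence of being smooth. But losing structure can change expression very little, whereas deleting FLO11, if that is your adhesin, can alter many genes, including its own regulators TEC1 and MGA1, probably through feedback. A variant that represses FLO11 may share that response, so the filter discards possible causes of smoothness. Check the adhesin's expression and sequence in your variant.

Subtracting lists also ignores magnitude, so a gene down tenfold in the variant is lost even if it barely falls in the reference.

Estimate the shape effect with a smooth mutant that largely preserves FLO11 expression, such as cis3Δ, using two independent isolates. This may depend on background, so confirm both properties, and try other structural genes if needed.

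Plot each gene's log fold change in the variant against that in each deletion, all relative to the parent. Then fit all strains in one DESeq2 or edgeR model and test variant against each deletion directly, using an FDR of 0.05 and ranking by effect size. Keep four groups:

- Genes changing only in the variant, or in opposite directions, are your first candidates.
- Genes changing more strongly in the variant may combine a direct effect with feedback.
- Changes shared only with flo11Δ may reflect reduced Flo11, so retain plausible regulators among them.
- Genes changing equally in all smooth strains are candidate shape effects.

Until you have that control, conclude only that deleting the adhesin reproduces the shared changes.

To separate cause from consequence, sample before the parent develops structure, often at one to two days, and measure the adhesin and a few regulators by qPCR. Early changes specific to the variant are better causal candidates. Alternatively, delete the adhesin in the variant and compare it with your reference, so both strains are smooth and lack the same protein.

Finally, test causality by restoring expression of the best regulators, and separately the adhesin, in the variant. If neither restores structure, map the trait through a backcross.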